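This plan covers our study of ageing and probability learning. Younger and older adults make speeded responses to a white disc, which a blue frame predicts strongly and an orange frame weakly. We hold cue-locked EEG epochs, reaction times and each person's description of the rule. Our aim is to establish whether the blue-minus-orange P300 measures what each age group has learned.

Compare the colours at equal speed, and compare speeds within one colour, before claiming anything about knowledge. Within participants, average blue minus orange amplitude over pairs matched on reaction time. Next, subtract the slowest third of blue trials' amplitudes from the fastest third's. An absent matched effect alongside a speed effect like the unmatched one points to trial-by-trial cue use. Ordinary averaging could then make informed but careful older adults look ignorant, so rely on their rule descriptions for knowledge. Evidence varies between laboratories, so verify the pattern in each age group.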